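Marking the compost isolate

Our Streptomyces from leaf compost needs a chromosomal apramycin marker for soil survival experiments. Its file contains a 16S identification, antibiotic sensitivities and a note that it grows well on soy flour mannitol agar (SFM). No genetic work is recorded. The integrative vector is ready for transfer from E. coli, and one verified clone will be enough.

1. Prepare both SFM and casein starch agar, each with 10 mM MgCl₂. The latter contains 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, at pH 7. This matters most, because SFM can support growth yet give no exconjugants.
2. Use S17-1 and ET12567/pUZ8002 on each agar. Where methylated DNA is accepted, S17-1 can be over ten times as productive.
3. Give spores ten minutes at 50 °C and two hours in broth at 37 °C to start germination. Plate 10⁷ and 10⁸ separately with 10⁷–10⁸ washed donors. Include plasmid-free donors to reveal background resistance.
4. After 14–20 hours at 30 °C, overlay with nalidixic acid and apramycin at doses checked for this isolate. Allow at least ten days for latecomers.
5. Restreak creamy, sporeless colonies under selection without added magnesium or calcium, because these salts can disguise exconjugants.
6. Verify integration by amplifying both junctions and showing that the empty attachment site is gone. Record the best combination, since these rankings are not established across isolates.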